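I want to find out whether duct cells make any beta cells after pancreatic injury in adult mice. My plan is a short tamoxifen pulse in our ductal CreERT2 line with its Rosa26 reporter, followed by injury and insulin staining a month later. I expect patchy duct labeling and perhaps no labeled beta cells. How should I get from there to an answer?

Patchy labeling could conceal a contribution. In embryonic Wnt2-CreERT2 lungs, Rosa26 reporters can differ over tenfold in cells labeled; for my pancreas, that is a risk to check. I will first search thick, insulin-stained slices by confocal microscopy. If they are empty, I will compare two reporters in identically pulsed and injured littermates, with uninduced controls, counting total labeled cells and labeled beta cells. Label with only one reporter, without leak, would mean that the other misses the fate. Until then, I will record the contribution as "not detected."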